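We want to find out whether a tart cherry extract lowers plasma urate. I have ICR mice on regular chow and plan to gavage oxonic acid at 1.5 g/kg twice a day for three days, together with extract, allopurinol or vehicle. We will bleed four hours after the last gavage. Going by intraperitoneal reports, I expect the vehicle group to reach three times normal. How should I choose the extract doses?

Establish that you have an elevation to lower before choosing them. On that schedule, your model group may be indistinguishable from saline-treated mice, and a useful extract could look inactive. Intraperitoneal effects do not scale to gavage, which seems to leave some uricase working here.

You have two candidates. Giving 1.5 g/kg inosine with every oxonic acid dose should produce around 120 µM, a modest level that would be low-normal in a person. Alternatively, a week of oral potassium oxonate alone at 250 mg/kg per day can increase urate in Kunming mice. Kidney damage comes with it, so include creatinine and histology. These regimens differ in too many ways to assume that changing strain is sufficient.

Success varies from lab to lab, so try your candidate without extract first. Compare saline with inhibitor, adding inosine-only and combined groups if you use inosine. Bleed at around one, two, four and eight hours. Choose a time with a clear elevation, and design the extract dose range and group sizes around that measured gap.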